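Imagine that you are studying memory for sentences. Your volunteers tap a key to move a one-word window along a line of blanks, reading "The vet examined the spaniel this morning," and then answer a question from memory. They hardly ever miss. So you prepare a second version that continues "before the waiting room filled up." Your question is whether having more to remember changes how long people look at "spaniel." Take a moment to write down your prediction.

Most of you wrote "slower," and some wrote "no change," since the reader has not reached the new clause. You should actually expect something like a quarter less time on that word, along with poorer recall. A harder memory task does not guarantee more careful reading.

Why? Perhaps people see all those blanks and allow less time for each. That remains untested, and you could test it by hiding the line's length. The size is also provisional, because the evidence is narrow and was not randomized.

To measure it yourself, allocate the versions at random, keeping questions and session structure constant. Predict log time on the shared words from length, standardized trial number and their interaction, with random effects for readers and items. Code short as minus a half and long as plus a half. Exponentiate the length coefficient, subtract one and multiply by a hundred for the percentage change. Check it again without "morning," which used to end the sentence.

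Above all, when you study anything else, make your conditions equally long. Otherwise, every region is potentially confounded.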